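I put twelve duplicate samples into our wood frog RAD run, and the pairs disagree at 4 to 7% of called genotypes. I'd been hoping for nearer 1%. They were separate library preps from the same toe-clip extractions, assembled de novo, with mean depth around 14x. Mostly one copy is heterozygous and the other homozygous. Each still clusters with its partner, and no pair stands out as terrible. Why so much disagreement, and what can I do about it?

The likeliest cause is that one allele at a heterozygous site is being missed in one library. A 14x mean hides many calls resting on a few reads, and PCR duplicates make the true depth lower still, especially with limited toe-clip DNA. Your rate is unsurprising for lightly filtered RAD data, and the clustering argues against mix-ups.

To check, plot disagreement against the lower depth of each pair of calls. If it falls steeply, mask genotypes below about 10 reads or GQ 30, then keep loci called in 80% of samples. If it persists at good depth across scattered loci, suspect low library complexity. Remove PCR duplicates if you have paired reads from sheared RAD or molecular tags, but don't deduplicate ordinary ddRAD by position.

If the same loci fail repeatedly, suspect collapsed paralogs, which are common in large frog genomes. Drop loci with excessive depth, excess heterozygosity or skewed allele balance. Then reassemble just the replicates over a range of settings (M of 2 to 6 in Stacks), comparing error against loci retained.

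Reaching 1 to 2% is plausible with fewer SNPs, and is fine for population structure. If filtering costs too much, or you need individual heterozygosity, use genotype likelihoods in ANGSD. For future libraries, use more DNA, fewer PCR cycles and 25 to 30x depth.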